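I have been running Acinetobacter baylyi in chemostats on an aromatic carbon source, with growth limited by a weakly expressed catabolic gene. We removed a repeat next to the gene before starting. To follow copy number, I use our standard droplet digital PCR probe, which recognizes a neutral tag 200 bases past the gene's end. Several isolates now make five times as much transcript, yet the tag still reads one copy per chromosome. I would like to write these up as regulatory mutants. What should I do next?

Move your probe inside the catabolic gene first. Your assay counts the tag, which gives cells no benefit. Duplications still form without the repeat, can spread ahead of promoter mutations, and can end within those 200 bases. A raised tag count would support amplification, but a count of one cannot exclude it.

Extract DNA from isolates kept under selection, and digest outside the amplicons to separate tandem copies. Divide the gene's concentration by that of a distant single-copy locus, then normalize to the ancestor. Sequence the same isolates' promoters before assigning a mechanism.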